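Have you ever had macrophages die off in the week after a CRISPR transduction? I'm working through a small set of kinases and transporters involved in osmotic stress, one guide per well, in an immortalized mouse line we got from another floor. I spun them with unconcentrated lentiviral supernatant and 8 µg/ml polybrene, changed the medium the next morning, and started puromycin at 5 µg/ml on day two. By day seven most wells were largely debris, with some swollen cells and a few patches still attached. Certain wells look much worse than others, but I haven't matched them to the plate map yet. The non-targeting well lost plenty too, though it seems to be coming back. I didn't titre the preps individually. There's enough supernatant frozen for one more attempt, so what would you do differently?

Die-off like this is common, and my best bet is that puromycin killed a largely untransduced population. Macrophages transduce poorly, and your recovering control fits that. Polybrene toxicity or excess puromycin may have contributed, while the worst wells could reflect weaker preps or essential genes.

1. Match the wells to the map first. Edge patterns suggest evaporation, while several bad guides against one gene suggest a fitness effect, which you can check in DepMap. Keep feeding the surviving patches.
2. Run a kill curve from 1 to 10 µg/ml and choose the lowest dose that clears untransduced cells in three to four days. Test for mycoplasma, and ask which constructs the line already carries.
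3. Pilot a little non-targeting virus against a polybrene-only spin, each with and without puromycin. Death without selection implicates the spin, polybrene or supernatant.
4. Thaw the remaining virus once, concentrate it about tenfold if volume allows, and use two doses per guide. Drop polybrene to 4 µg/ml and change the medium after four to six hours.
5. Start selection at 72 hours, keeping an unselected well per guide as insurance.
6. Sequence around days seven and fourteen. Falling frameshift frequencies identify targets needing early assays or inducible knockdown. If Wnk1 is among them, its nulls may be dying by pyroptosis, since WNK1 restrains the NLRP3 inflammasome. Try that guide in a line lacking NLRP3, ASC or caspase-1 if your assay allows.

If the pilot still fails, save the virus and electroporate Cas9 ribonucleoproteins, which need no selection.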